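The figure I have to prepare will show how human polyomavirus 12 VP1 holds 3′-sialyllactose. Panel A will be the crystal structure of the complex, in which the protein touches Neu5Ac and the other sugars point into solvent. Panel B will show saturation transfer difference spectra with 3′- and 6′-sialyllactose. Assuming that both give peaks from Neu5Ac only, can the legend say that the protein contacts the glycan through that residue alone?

What would make that legend unsafe? It would be unsafe if missing peaks were my only grounds for dismissing the other sugars. New Jersey polyomavirus VP1 is the case to remember. Its spectrum with 3′-sialyllactose also contains nothing but Neu5Ac, while galactose forms approaching a third of the buried surface, and the Neu5Ac methyl glycoside shows no sign of binding at 2 mM. With only a spectrum in hand, I would run that glycoside and the other linkage before writing anything about one sugar being enough.

Here, though, panel A shows directly where the galactose sits, and it is away from the protein. Signals from both isomers in panel B would also show that the site accepts either linkage. Binding of both linkages, together with a structure whose contacts stop at the terminal sugar, is sufficient evidence for the ordinary reading. The figure needs no extra sample.

I'll collect the two spectra as planned and, given those peaks, write that human polyomavirus 12 VP1 contacts sialyllactose through Neu5Ac alone.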